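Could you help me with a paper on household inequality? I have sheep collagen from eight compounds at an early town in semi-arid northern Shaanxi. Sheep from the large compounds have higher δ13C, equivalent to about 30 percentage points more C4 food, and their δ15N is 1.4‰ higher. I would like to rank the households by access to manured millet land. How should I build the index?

Build it on what remains after allowing for wild forage. Uncultivated C4 herbs can be around 1–5‰ higher in δ15N than adjacent C3 herbs, depending on species, so raw values might simply rank where families grazed their flocks.

1. Establish the C4 minus C3 offset, D, within unmanured sites, weighting species by probable consumption. For your region, 2.3‰ is a reasonable placeholder.
2. Calculate each flock's C4 fraction, f. If forage nitrogen concentrations N4 and N3 differ, substitute fN4 / (fN4 + (1 − f)N3).
3. Subtract D times the difference in f from each δ15N contrast. Your overall expectation is about 0.7‰, half your signal. Amaranth-rich grazing, with D near 5‰, could cover all of it.
4. Include errors in D, diets and flock means. Support for the offset varies between labs, so also try zero and negative values, and check contemporary wild grazers and charred millet.
5. Rank only households whose residuals clearly differ, after considering dry pasture, dung-enriched pasture and physiology. Otherwise, report that wild grazing could explain the contrast, leaving foddering open.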